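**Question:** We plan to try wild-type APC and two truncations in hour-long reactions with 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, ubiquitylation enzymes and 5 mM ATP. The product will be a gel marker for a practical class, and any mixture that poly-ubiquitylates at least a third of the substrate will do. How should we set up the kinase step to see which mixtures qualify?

**Best answer:** This resembles a risky design, in which helpers are compared while something else drives the reaction hard. As output nears its maximum, good and poor helpers become difficult to separate. Here AXIN1 and its kinases get plenty of β-catenin modified unaided, so someone ranking APC variants would add about 5 µM CHIR-99021 throughout and stop at 30 minutes.

That compression only misleads if you infer APC activity from yield, though. You want the yield itself, and a mixture that clears your threshold makes your marker even if its APC contributes nothing.

Leave the kinases fully active and run the whole hour. In the β-catenin channel, divide the poly-ubiquitylated signal by the lane total, and accept any mixture that reaches a third.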